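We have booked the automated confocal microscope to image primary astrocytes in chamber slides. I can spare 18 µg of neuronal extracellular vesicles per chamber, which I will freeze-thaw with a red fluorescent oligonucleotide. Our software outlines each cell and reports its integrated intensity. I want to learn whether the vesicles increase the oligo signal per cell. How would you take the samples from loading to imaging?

Cell brightness reflects how much material reached the chamber as well as how readily cells took it up. Ultracentrifuging 18 µg of loaded vesicles can discard nearly all their signal, so dark images could mislead you. Unless you have verified recovery, pipette the complete loading mixture onto the astrocytes. Treat neighboring chambers with vesicle-free oligo in the same buffer, matching total input and final volume. After four hours, rinse the cells and image with identical settings. Subtract the controls' mean intensity per cell to estimate the vesicle contribution, which need not be cytosolic.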